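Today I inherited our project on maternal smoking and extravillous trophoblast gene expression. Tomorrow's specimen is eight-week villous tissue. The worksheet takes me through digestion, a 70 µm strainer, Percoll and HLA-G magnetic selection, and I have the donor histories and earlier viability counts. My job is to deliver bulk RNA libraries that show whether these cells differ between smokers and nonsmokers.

Most people would pellet the eluate and lyse it directly. If I do, I risk including multinucleated scraps of syncytiotrophoblast, which stain faintly for HLA-G and slip through the strainer, gradient and selection. Uneven carryover could resemble a smoking effect. Instead, I will identify both populations microscopically in an aliquot with Hoechst, then micropipette the smaller, single-nucleus cells from a thinly spread suspension. Only those get lysed. The evidence for picking is slim, so I will reinspect each collection for large bodies first.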